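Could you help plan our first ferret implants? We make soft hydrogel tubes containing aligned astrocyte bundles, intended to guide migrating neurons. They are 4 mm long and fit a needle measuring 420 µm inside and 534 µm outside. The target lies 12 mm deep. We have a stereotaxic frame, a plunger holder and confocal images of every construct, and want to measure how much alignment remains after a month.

Keep the needle closed on the way down. Otherwise brain can push inside and crumple the bundle, which you might later mistake for remodelling. Loading flush with the tip just traps it between tissue and plunger.

1. Take about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. Heat-seal one end, trim the seal to 0.5 mm, and slit it three times lengthwise.
2. Adjust in a gel phantom until it survives insertion but tears with a gentle tug.
3. Load the construct deep end nearest the tip. Add the sterile sheath, leaving bare shaft above.
4. Open the dura, descend fully and lock the needle.
5. Pull the sheath up to break the seal, then retract needle and sheath over the independently fixed plunger.

This enlarges the track cross-section by roughly 65%. Support is qualitative and from rats, so check a few ferrets immediately after delivery. Immunolabel and clear 2 mm slabs containing the whole track, then compare bundle length and alignment with your original images. An intact tube alone proves little, and intact bundles may still degenerate.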